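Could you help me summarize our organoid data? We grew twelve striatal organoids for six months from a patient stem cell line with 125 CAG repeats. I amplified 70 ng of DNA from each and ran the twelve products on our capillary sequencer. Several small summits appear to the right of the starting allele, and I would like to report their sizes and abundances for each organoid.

Go back to every organoid's DNA and set up four separate PCRs, each with its own capillary run. Minor summits can shift, grow or disappear between reactions despite roughly 10,000 input genomes, possibly because only a fraction contribute product. Support for this comes from limited mouse work, so let your replicates show whether it applies.

Equalize the trace areas, fit Gaussian components, and pair them up across each organoid's reactions. Report size and abundance as means with standard deviations, stating how many of the four contained each summit. If most fail to recur, present the averaged profile.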